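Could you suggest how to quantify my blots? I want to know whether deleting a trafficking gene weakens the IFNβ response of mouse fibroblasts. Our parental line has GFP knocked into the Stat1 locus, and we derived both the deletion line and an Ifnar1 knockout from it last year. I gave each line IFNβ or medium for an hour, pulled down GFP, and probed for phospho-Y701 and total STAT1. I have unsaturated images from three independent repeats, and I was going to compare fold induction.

A hasty comparison of raw phospho bands could mistake uneven pull-down recovery for a signaling defect. Properly normalized fold induction handles that, so your plan is sound.

Tagged STAT1 needs extra caution when it is transiently overexpressed. In some systems, for unknown reasons, the excess protein is phosphorylated on Y701 even without IFNAR1, which shrinks apparent induction and can hide a defect. Your fusion is made from the native locus under its own promoter, so you have no plasmid-driven excess and nothing to titrate.

Go ahead as follows.

1. Subtract local background, then divide phospho-Y701 by total STAT1-GFP in every lane.
2. Divide each line's IFNβ ratio by its medium ratio within each repeat. If resting signal is undetectable, compare the stimulated ratios directly, since dividing by noise is unreliable.
3. Confirm, as usual, that the parental line responds and the Ifnar1 knockout does not.
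4. Compare the deletion line with its parent across repeats.

A consistently lower value means that the deletion line activates STAT1 less effectively in response to IFNβ.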